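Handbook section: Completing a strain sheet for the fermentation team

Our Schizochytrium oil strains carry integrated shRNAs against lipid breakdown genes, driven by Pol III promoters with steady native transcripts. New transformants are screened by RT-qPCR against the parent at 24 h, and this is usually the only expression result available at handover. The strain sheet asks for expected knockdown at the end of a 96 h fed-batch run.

1. Check whether the strain carries an added RNA-dependent RNA polymerase (RdRP). Without one, expect silencing to decline despite the steady promoter, possibly because nothing amplifies it.

2. For strains without RdRP, enter the screening value minus 20 points, or divide by 1.2 for weak knockdown. RdRP restores roughly 20% at 96 h, which is our stand-in for the loss.

3. Mark the entry "estimated" and test losses of 5–35 points, because the correction is poorly established.

4. Measure at 96 h if that range alters a decision, since constructs differ.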